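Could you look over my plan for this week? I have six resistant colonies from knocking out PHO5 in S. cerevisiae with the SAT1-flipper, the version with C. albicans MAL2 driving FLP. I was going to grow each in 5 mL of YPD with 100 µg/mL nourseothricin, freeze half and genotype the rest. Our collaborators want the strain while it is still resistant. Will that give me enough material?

It may not, because yeast with that flipper struggles in liquid nourseothricin despite growing on drug plates. Raise your material on agar instead. Streak all six on YPD with 10 or 75 µg/mL nourseothricin, choosing a level that stops your parent strain. Then grow a 2 × 2 cm patch of each on fresh selective agar for a day or two at 30 °C. Scrape into 15% glycerol for freezing and water for genotyping. Don't substitute drug-free overnights, since the promoter leaks and your collaborators could receive a partly sensitive stock.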